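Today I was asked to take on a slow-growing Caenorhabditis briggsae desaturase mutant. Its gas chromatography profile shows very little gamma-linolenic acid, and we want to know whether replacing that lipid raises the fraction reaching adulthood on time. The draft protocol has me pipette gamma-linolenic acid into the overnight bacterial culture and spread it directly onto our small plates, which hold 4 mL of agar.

What catches my eye is that a free acid goes into the food at the last moment. In C. elegans, that combination can give no rescue even though the methyl ester of the same lipid works. Unchanged growth would therefore tell me very little. The familiar success of sodium salts is no reassurance, because that method grows the bacteria on agar containing salt and detergent.

I'll order methyl gamma-linolenate, make it 100 mM in ethanol and keep it frozen under argon. My starting dose will be 50 µM, based on agar volume, which comes to 2 µL per 4 mL plate. That goes into the bacteria right before I spread them, and the controls receive 2 µL of ethanol.

I can't assume that the ester's advantage carries over to this species and lipid, so I'll keep an equimolar free-acid group and try several doses. I'll count adults at the same time point in every group. Should they all stay slow, I'll put washed worms through our gas chromatography workflow to see whether the lipid or its products rose.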